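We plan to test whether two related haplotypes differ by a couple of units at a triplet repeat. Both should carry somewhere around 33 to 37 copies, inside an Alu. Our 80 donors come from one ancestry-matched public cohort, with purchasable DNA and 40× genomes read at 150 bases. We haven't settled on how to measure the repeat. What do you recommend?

Reviewers usually ask about population structure, which your matching already addresses. The harder issue is resolving a small difference between two things that each take up most of a read. Only a lucky placement captures either one whole, so generous overall coverage leaves very few direct measurements.

Both your haplotypes are in that position, with repetitive flanks besides. Probably as a result, ordinary short-read callers can disagree with long-read amplicons for most carriers of such alleles. HipSTR may report only the donor's other, shorter allele, an error that would swamp a two-unit difference.

I recommend buying DNA for all 80 and using the genomes to sort them by SNP haplotype. Make long-range amplicons from unique flanks, sequence about 3,000 nanopore reads across the repeat per donor, and genotype with TRGT. Basecall both groups with the same model, or the software alone might separate them. Extra reads won't cure a counting bias, so have a subset sized by capillary analysis before you call the numbers exact.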